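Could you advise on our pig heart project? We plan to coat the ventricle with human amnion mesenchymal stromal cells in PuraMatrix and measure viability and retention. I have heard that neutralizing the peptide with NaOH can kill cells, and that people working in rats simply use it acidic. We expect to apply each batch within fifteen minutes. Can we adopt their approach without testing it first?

A quick viability stain and a tilted plate could convince you that delivery works when the cells would not stay on the heart. Neutralized, sonicated and centrifuged gel looks good on both counts, yet almost vanishes from a beating rat heart within an hour.

Do start with acidic gel. The rapid harm from NaOH is established for rat fetal membrane cells, and you should not assume yours escape it. The 0.8–1.0% unneutralized window does hold for human amnion cells in vitro. The successful coatings, however, involve rat cells on rat hearts, so your application needs checking.

For each 80 µL, combine 26 µL of sonicated, acidic 2.5% stock with 14 µL of 57% (w/v) sucrose. Just before use, gently mix in about a million cells in 40 µL of Hanks' balanced salt solution.

Compare dead-cell staining against saline at ten minutes and a full hour, even though you expect to work faster. Then apply labeled cells to a living pig heart and look for them an hour later. Commit to the main study once both checks pass.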